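When does image analysis count the wrong thing? In pollen tests, small stained blobs, probably expelled cytoplasm, are tallied as living grains. Viability comes out too high unless a minimum size excludes them.

In virus-treated bacterial cultures, mutants that cannot make biofilm matrix still gather into dark clumps. These are scored as biofilm, hiding the defect unless a maximum size excludes them. Both programs accept anything that looks roughly right.

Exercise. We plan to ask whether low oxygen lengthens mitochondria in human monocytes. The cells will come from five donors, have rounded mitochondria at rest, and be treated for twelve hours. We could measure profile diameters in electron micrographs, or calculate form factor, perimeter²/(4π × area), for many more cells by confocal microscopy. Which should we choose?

Solution. Form factor relies on contour, so it pools structures of different origin. Short tubules correspond to the real grains and biofilms, while buds and touching fragments correspond to the blobs and clumps. All score above a circle's 1, so division could be reported as lengthening. A size filter offers no clean escape here, because a dumbbell and a rod can have equal areas.

Choose electron microscopy. From a round baseline, fragmentation can come with a higher form factor, probably owing to budding. This appears to occur in acidotic macrophages and is only a suspicion in monocytes. At twelve hours, measure the longest diameter of 100–150 profiles per condition across donors. Compare whole distributions, since sections cut at arbitrary angles, and interpret shape scores only once you know whether profiles grew or shrank.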